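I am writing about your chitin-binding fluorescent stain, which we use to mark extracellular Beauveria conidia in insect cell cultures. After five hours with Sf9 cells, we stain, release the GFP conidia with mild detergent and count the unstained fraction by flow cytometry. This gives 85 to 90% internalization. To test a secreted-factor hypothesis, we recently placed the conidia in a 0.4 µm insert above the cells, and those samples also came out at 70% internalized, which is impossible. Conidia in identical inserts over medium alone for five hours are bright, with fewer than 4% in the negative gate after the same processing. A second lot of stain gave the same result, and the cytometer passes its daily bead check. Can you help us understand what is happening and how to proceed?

The likeliest explanation is that something released by the Sf9 cultures crosses the insert and reduces staining. Gates set on cell-free conidia, even time-matched ones, then count dim external conidia as internal. Your controls argue against the stain lot, instrument or detergent alone, so the 85 to 90% cannot currently be read as internalization.

Incubate conidia for five hours in fresh medium, filtered conditioned medium and heated conditioned medium (95°C, ten minutes). Stain each with and without three PBS washes, and examine them microscopically. This helps separate three causes:

1. Soluble material may sequester the stain. If washing restores brightness, stain in clean buffer and retitrate.
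2. Secreted proteins may coat or modify the wall. Dimness that survives washing but is prevented by heating the medium supports this, and calls for a different surface label.
3. Conditioned medium may slow swelling or germination, possibly leaving less wall to stain. Check morphology, scatter and GFP, though regating on matched conidia may not separate inside from outside.

If conditioned medium has no effect, repeat with coculture supernatant, since the conidia may induce the factor.

Measure uptake by position instead: label the Sf9 membranes, take confocal z-stacks and score the share of cell-associated GFP conidia that are fully enclosed. For a flow replacement, biotinylate conidia beforehand and detect external ones with far-red streptavidin on ice, washing before staining and before lysis. Require separate populations and agreement with the stacks. Keep your insert control, which should read near zero, and include a cytochalasin D control, testing it first on conidia alone because it can suppress fungal metabolism.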